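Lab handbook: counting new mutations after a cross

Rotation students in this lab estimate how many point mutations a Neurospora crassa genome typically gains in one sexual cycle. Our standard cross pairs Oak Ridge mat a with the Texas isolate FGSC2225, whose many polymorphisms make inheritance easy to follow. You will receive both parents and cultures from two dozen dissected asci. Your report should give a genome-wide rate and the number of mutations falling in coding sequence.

1. Establish competence for repeat-induced point mutation (RIP) in each parent. Read its rid sequence, and run a pilot cross if its activity is unknown. FGSC2225 (Mauriceville) is a natural rid mutant. Expect a handful of mutations per cycle in its genome, against a hundred or more in a typical proficient one. RIP precedes nuclear fusion, so do not rely on rescue by Oak Ridge.

2. Sequence the parents and all four meiotic products of every ascus. Score each 2:2 mutation once, and identify its parent from flanking polymorphisms, because abundant RIP in progeny can come from one side alone. Keep the rare 3:1 events in a separate table.

3. Correct for missed calls, since repeats map poorly. Define duplicates as self-alignments of at least 100 bp with more than 65% identity. For duplicates, their 400 bp flanks, and the remaining sequence, divide the count by the fraction of simulated mutations recovered in that class.

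4. Divide each parent's corrected total by the number of asci. Average only when both are proficient. For our cross, give the Oak Ridge rate unhalved and FGSC2225 on its own line, because averaging loses about half the proficient rate.

5. Verify each parent's signature. With RIP, nearly nine in ten mutations fall in duplicates, and about nine in ten of those are C-to-T or G-to-A, mostly clustered on one strand. Sparse, scattered changes suggest deficiency. Check FGSC2225 too, since the evidence is thin and it may retain some activity. Other rid alleles might be rescued by a partner.

6. Count coding mutations from the annotation. RIP concentrates in repeats, so scaling by the coding fraction gives roughly ten times too many.

7. Use several crosses with different proficient strains before calling a rate typical, because they vary widely. Build any follow-up duplication in one of those strains, since it would probably escape RIP in FGSC2225.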